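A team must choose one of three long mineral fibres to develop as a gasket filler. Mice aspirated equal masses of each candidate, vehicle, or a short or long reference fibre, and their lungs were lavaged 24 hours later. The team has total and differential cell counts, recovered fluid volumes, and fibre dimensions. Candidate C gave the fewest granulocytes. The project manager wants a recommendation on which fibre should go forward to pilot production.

**Question 1. Do these data justify choosing C?**

Not yet. Lavage samples free cells in the airspaces that saline reaches. Long fibres can cause congestion, cell aggregates and interstitial thickening, which may hold cells back. The most damaging candidate could therefore have the lowest count. The team needs to see unlavaged tissue from the same time point before choosing.

**Question 2. How should the deciding experiment be run?**

Assign separate lavage and histology mice to every candidate and all three controls before dosing, with identical doses and timing. Match or report fibre number, since equal masses can contain very different numbers. Divide dose mass by mean fibre mass, which is density × π × diameter² × length / 4.

At 24 hours, wash the lungs of the lavage mice three times with 0.8 mL of cold saline, record recovery, and multiply total cells by the granulocyte fraction. Instil the other animals' lungs with 10% formalin, embed the lobes flat, and stain 4 μm sections with haematoxylin and eosin. Include every lobe because lesions are patchy. Score coded slides on a predefined scale for infiltrates, early granulomas and interstitial thickening, including around bronchioles and vessels.

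**Question 3. How do the results become a recommendation?**

First confirm that the long reference registers on both readouts. If it shows only in tissue, distrust the lavage order. Where counts and scores agree, use that order, and call C weakly inflammatory only if both are low. If C has severe lesions, show both results and report it as tied or unresolved. Look for poor fluid recovery, remembering that normal recovery does not exclude trapped cells.

Apply no correction factor, because evidence for this bias is thin and its cause, size and frequency are unsettled. Even a favourable result covers only the acute response, so the production decision also needs information on biopersistence and exposure.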